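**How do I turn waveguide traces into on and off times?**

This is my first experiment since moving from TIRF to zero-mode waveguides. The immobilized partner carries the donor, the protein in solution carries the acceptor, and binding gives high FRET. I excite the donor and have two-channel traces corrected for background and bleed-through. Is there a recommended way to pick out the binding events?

**Best answer**

Use a score that demands a donor drop. In waveguides, labeled protein settles on the surface and produces a drifting acceptor signal, although you excite only the donor. That pushes up A/(A + D), so the familiar efficiency cutoff reports extra events and bridges the gaps between real ones. Adding hysteresis will not rescue it.

First cut out stretches where the donor blinks or bleaches to background. Find D0, the median of the upper donor plateau, separately for each molecule. Then convert acceptor A and donor D into **M = A × (D − D0)²**. Surface protein leaves the squared factor near zero, while true binding makes both factors large.

Put one threshold in each trace's gap between baseline and clear events. Runs above it are your bound times. Avoid a shared threshold, since doubling the brightness multiplies M by eight.

You need a steady D0 and a distinct donor drop. The supporting evidence is slim, so test a nonbinding mutant with labeled protein at your working concentration. It should yield almost nothing.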